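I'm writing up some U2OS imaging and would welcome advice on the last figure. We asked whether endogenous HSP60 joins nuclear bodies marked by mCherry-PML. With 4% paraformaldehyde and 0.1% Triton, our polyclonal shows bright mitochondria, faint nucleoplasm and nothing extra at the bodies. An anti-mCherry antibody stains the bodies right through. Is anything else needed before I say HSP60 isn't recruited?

Yes, you need to see whether that polyclonal can stain a body that definitely contains HSP60. Anti-mCherry shows that an antibody can enter, but HSP60's own epitopes could be covered there, however well they stain elsewhere. Evidence for such misses is limited, so test your reagent.

Replace HSP60's mitochondrial import sequence with GFP, preserving the region the antibody recognises. Otherwise the construct will probably go to mitochondria and test nothing. Express it alone and with mCherry-PML, then repeat your staining with a far-red secondary on every coverslip.

Find green PML bodies, including some in weak expressers, and make sure diffuse fusion stains in those cells. Subtract background and divide body intensity by neighbouring nucleoplasm in green and in far-red. Image endogenous protein at its own exposure.

Matching enrichment lets you write "no detectable enrichment" for your original cells. Green enrichment alone means the stain is blind, so try another fixation or antibody and retest. Without green bodies, the antibody remains unvalidated. Green bodies themselves do not prove that native HSP60 is recruited.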